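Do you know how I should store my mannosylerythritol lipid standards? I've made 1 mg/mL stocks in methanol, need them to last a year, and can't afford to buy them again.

For a year, I'd store most of the material dry at −20 °C, or −80 °C if you have space, and keep just one working stock in methanol. MELs carry acetyl and fatty acyl esters that can slowly hydrolyse or transesterify in methanol, especially with traces of base or acid. Cold, neutral stocks may well last, but drying is cheap insurance.

Split the stocks now into amber glass vials with PTFE-lined caps, perhaps 100 µL each for 100 µg per vial. Use a glass syringe, since methanol drips from ordinary pipettes. Evaporate under gentle nitrogen at no more than 30 °C, flush with nitrogen or argon to protect the unsaturated chains, and cap tightly. The film may be invisible, so label each vial with its mass. If you can't dry them, tightly sealed solution aliquots at −80 °C are the next best option.

Let each vial reach room temperature before opening, then add a measured volume of methanol and vortex well, rinsing the walls. Keep that working stock at −20 °C for about a month, weighing it between uses to catch evaporation.

Run a chromatogram now as your baseline. Growing, earlier-eluting peaks on reversed phase, or MEL-A giving way to its less acetylated forms, would signal degradation. Keep the aliquots in two different freezers if you can.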